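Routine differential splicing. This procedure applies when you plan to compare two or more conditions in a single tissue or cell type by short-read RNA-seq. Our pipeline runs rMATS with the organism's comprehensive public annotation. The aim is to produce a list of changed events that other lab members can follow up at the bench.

1. Also run rMATS with only the isoforms expressed in any condition. Unexpressed isoforms create candidates and can add real and false hits, even at strict cutoffs.
2. Match events by coordinates, since your sample may or may not be much affected.
3. Inspect split reads at all defining junctions of about 20 hits unique to the full annotation. This tests the structure, however it came to score as significant.
4. Keep the full results if extras are rare or supported. Otherwise, use EventPointer BAM, which makes fewer false calls given surplus isoforms.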